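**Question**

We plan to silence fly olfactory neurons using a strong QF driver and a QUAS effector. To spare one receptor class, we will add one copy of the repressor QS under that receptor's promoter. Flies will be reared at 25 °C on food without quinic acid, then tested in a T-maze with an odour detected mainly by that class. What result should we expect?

**Model answer**

Quinic acid relieves QS repression, but the diet contains none, so that concern can be dismissed.

The prediction rests instead on a borrowed promoter acting adequately in every cell of a class. Coverage often varies, and the untouched cells shrink the contrast between treated and untreated groups. Soon after a mouse heart attack, for instance, a reporter for αSMA misses most fibroblasts that contain the protein, probably because it comes on late, and this dilutes comparisons between sorted fractions.

Here, neurons with inadequate QS would stay silenced. Odour responses might recover only partly, or not at all, and we would undervalue that receptor class. Full recovery is possible, but cannot be assumed.

This is a suspicion drawn from the analogous GAL4 system, where subtraction depends on both driver and cell type. One Cry-GAL80 copy blocks DvPdf-GAL4 in two evening clock neurons but spares four PDF-positive neurons that also contain CRY, probably because their repressor is insufficient. To settle the matter for QS, image a QUAS reporter at the exact copy number, beside siblings without the repressor. Identify the receptor class independently, and inspect both its cell bodies and its axon terminals. If labelling persists, try a second QS copy and image again, then interpret the maze results using the observed pattern.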